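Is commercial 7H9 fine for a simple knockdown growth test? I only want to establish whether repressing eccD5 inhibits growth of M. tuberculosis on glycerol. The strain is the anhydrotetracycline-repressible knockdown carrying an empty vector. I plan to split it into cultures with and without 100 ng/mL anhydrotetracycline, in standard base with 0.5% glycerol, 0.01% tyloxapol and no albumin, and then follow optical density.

Commercial base suits this question. You would need to mix your own if you were testing rescue in the version of this knockdown that expresses MspA. That strain is inhibited by either zinc or copper at normal 7H9 concentrations and has a long lag before any repression, which makes rescue appear weaker than it is. Both metals are left out for that purpose.

Your strain carries the empty vector, and you have no porin rescue to measure. Repression inhibits its growth on glycerol whether or not the metals are added, so a custom base would give you the same answer.

Wash the preculture to remove carried-over carbon sources, and start both arms at the same density with the same selective antibiotics. Give the untreated arm an equal volume of solvent, and protect the cultures from light, because anhydrotetracycline is light sensitive. Repeat from independent precultures and compare the whole curves. Use the standard base you have, and read reduced growth in the treated arm as the effect of repression.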